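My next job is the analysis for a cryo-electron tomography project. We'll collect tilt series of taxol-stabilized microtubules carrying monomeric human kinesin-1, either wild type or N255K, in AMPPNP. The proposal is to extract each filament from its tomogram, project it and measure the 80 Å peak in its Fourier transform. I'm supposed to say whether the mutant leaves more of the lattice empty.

What would a smaller peak tell me? It's still a layer line, even from a tomogram, so it mixes occupancy with order. N255K's line is weaker than wild type's, yet its summed segments look about as decorated. I suspect wobbling or variously tilted heads. I shouldn't assume equal coverage, though, since appearances in a single mutant are all there is to go on.

I need to see the density itself, which means asking for bare microtubules imaged the same way. I'll discard disrupted filaments, align subvolumes and sum equal numbers for mutant, wild type and bare, choosing similar filament directions so the missing wedge affects them alike. Then I'll compare what lies outside the wall.

Moving heads could fade there too, so I also want co-sedimentation in our buffer with AMPPNP, including a tube without microtubules where the motor should stay soluble.

If the sum is faint but the motor binds, I'll ask to revisit the freezing conditions. If it's near wild type, I'll report similar apparent coverage and look into disorder.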